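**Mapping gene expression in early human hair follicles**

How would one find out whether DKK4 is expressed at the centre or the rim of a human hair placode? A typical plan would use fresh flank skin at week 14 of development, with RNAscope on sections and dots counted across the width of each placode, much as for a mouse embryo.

Expect no profile to measure. Unlike mouse placodes, these show essentially no DKK4 in situ, although RT-PCR detects it in the skin. A lone DKK4 stain therefore resembles a failed assay.

Locate placodes by co-staining for EDAR. Verify the probe on explants of the same specimen, including a vehicle control. About 20 hours with 250 ng/mL WNT3A plus 500 ng/mL RSPO2 works in week 12 scalp. Never read the native pattern from cultured pieces. If stimulated explants stain and uncultured placodes remain empty, describe DKK4 as below in situ detection at this age and site.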